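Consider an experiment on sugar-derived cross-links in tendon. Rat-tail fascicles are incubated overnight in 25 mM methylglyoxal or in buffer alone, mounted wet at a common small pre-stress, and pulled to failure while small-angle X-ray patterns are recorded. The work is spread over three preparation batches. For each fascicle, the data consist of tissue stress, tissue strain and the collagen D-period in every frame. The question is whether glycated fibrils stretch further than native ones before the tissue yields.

A quick comparison of (D − D₀)/D₀ would credit treated fibrils with reaching further even if they had merely started shorter. Methylglyoxal can lower D₀, the period at pre-stress, by 1–2 nm, and a native fibril's period grows only about 2.4 nm before yield. Strain can therefore nearly double with no change in the final period. Using D − D₀ retains the same offset.

Begin by comparing D₀ between groups. If the shift is negligible beside control extension, ordinary strain will serve. Otherwise, plot stress against absolute D and compare D at tissue yield, defined by a 0.2% strain offset. Fit any split peaks with two Gaussians. Taking Δ as treated minus control, calculate

Δextension = ΔD_yield − ΔD₀.

Give each term a confidence interval, with batch as a factor. Only ΔD_yield can establish that treated fibrils reach a longer period, so percentage strain is secondary.

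Express stiffness in MPa/nm, as the maximum slope of smoothed fibril stress against D. If the matrix bears negligible load, fibril stress is tissue stress divided by fibril area fraction, here about 0.74.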